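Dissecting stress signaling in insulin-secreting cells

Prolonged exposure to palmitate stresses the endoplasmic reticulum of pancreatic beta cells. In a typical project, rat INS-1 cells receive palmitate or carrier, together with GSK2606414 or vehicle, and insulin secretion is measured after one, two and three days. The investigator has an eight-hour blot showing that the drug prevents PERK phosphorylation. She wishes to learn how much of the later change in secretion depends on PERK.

An early blot shows that the drug reaches PERK, but attribution also depends on what happens to the other sensors when secretion is measured. IRE1α need not stay constant or rise in compensation. In Zika-infected A549 cells, GSK2606414 can partly reduce its phosphorylation on days two and three without doing so on day one. The evidence is slight and does not settle whether this is crosstalk or off-target inhibition. Direction and timing must be established afresh in beta cells.

Begin by preparing lysates from all four conditions on every assay day. Add thapsigargin controls with and without inhibitor. The essential step is to probe each set for phospho-IRE1α and total IRE1α alongside PERK and a loading control. Examine ATF6 cleavage before describing that branch as spared.

Judge PERK blockade by the loss of its slowly migrating form. Measure phosphorylated and total eIF2α as a consequence, remembering that other kinases can sustain this signal. Use ATF4, CHOP and XBP1 splicing only on days when palmitate induces them without inhibitor, since these outputs can wane while the sensors remain phosphorylated.

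Next, divide each phosphorylated signal by its total protein to obtain R, and calculate for each day:

Percent inhibition = 100 × (1 − R with drug / R with vehicle).

Analyze at least three independent experiments with a paired test on log ratios. Plot the totals too, because loss of IRE1α protein inflates R.

If phospho-IRE1α changes, titrate the inhibitor on an affected day and follow both sensors. A selective concentration may not exist. In that event, report both effects and repeat the secretion assay with PERK depletion or a chemically unrelated inhibitor. Lower phosphorylation alone does not demonstrate lower IRE1α nuclease activity.

Finally, draw a separate conclusion for each day. The case for PERK is strongest where it is blocked and IRE1α is undisturbed. Unchanged secretion does not exclude a role, because cooperating branches may cover for one another.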